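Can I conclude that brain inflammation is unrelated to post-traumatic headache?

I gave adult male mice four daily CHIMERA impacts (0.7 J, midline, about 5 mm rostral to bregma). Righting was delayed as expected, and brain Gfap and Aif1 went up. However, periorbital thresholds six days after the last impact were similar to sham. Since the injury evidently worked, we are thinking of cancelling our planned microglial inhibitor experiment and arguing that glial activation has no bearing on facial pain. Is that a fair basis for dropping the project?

The detail that stands out is "5 mm rostral to bregma." Near-sham thresholds are what I would expect there, even though the same impacts over bregma can produce clear allodynia. You probably have not yet produced the condition that your inhibitor is meant to treat, so I would not cancel.

Neither of your checks establishes a headache phenotype. Righting tracks loss of consciousness and is similarly delayed at both positions. Glial expression can also rise at both, although the response in pain regions tends to be stronger after bregma hits. Your data suggest that some glial activation can occur without detectable allodynia. They cannot tell you whether glia contribute when allodynia is present.

Here is how to reach a decision.

1. Move the strike to bregma, leaving the energy alone. Use external landmarks to fix the head, and confirm the location by inking the piston tip.
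2. Reread the papers behind your expectations, and keep only those with matching sites as benchmarks.
3. Pilot shams, your rostral position and bregma together, with the same energy in both impact groups. Bregma is the positive control, so hold off on blaming your von Frey technique.
4. Fit threshold = sham mean + site effect. Get a confidence interval for bregma versus rostral directly, since one significant comparison with sham and one nonsignificant comparison do not establish a difference between sites.
5. Add grimace scoring near day five and trigeminal ganglion Egr1 near day seven. Adding another brain glial marker, such as Cd68, would not settle it.
6. If bregma gives the phenotype, size the inhibitor experiment from that effect and its variance, and run it there.

Also avoid calling your existing mice pain-free. Evidence on placement is slim, with no defined boundary, and rostral hits might cause spontaneous pain or threshold changes that are small or fall on other days. Repeat the pilot if you change sex, energy or device.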